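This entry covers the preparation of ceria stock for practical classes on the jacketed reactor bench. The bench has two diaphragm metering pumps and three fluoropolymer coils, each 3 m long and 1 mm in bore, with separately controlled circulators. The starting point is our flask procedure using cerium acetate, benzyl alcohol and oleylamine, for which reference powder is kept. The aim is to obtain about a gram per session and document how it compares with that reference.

1. Leave the outlet free of any pressure-holding valve. This procedure uses boiling water, whose steam is believed to push reaction droplets through the coils. Suppressing the boiling may forfeit the protection against blockage.

2. Anchor the outlet in a vented collector behind the fume hood shield, because discharge can be irregular.

3. Set the first jacket to 120 °C, the second to 180 °C and the third to cool. These copy the flask stages, whose long holds are unnecessary here.

4. Prepare dried cerium acetate at about 0.05 M in benzyl alcohol and oleylamine (7:3 by volume). This medium stays liquid as the water vaporizes.

5. Meter water at 1.5 mL/min and precursor at 2 mL/min into an unheated T-junction. Never omit the water, because precursor on its own clogs the hot coils. Vigorous bubbling is intended.

6. Time a tracer through the system. The usual formula, πr²L/Q for inner radius r, length L and total flow Q, gives about 40 seconds per coil but fails once vapour forms. Alter coil length if yield requires it.

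7. Collect fractions at equal intervals so that drifting output is visible. Recover the yellow solid from the phase below the emulsion, and clean it with ethanol and cyclohexane to remove reaction liquid.

8. Determine oxide content by thermogravimetry, since water, ligand and carbonate account for around a fifth of the mass. Compare the corrected output with cerium concentration × precursor flow × 172 g/mol, which is 17.2 mg/min here. Allow about an hour per gram of powder.

9. Examine product and reference by diffraction line broadening and electron microscopy. Uniform, unagglomerated fluorite single crystals of similar shape and roughly double the size are normal.

10. Inspect the coils after each session, as long-term fouling and pressure fluctuations have not been assessed. Do not presume these steps suit moisture-sensitive precursors, volatile or water-miscible solvents, or tightly timed reactions.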